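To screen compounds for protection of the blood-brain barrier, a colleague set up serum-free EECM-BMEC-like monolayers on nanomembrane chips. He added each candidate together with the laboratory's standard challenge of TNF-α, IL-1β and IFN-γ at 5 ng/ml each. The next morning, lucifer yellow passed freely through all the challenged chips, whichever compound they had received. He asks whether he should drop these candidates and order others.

Calling the compounds inactive could discard useful ones, because there may have been little endothelium left to protect. This mixture can strip cells overnight at 50 to 100 pg/ml each. He should test 0, 1, 10, 25, 50 and 100 pg/ml, checking whole live membranes for gaps before adding dye. Activation is expected near 10 pg/ml and barrier breakdown near 25, although those figures come from a single cell line. He should then rescreen at the dose that makes his own monolayers leak while they still cover the membrane.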